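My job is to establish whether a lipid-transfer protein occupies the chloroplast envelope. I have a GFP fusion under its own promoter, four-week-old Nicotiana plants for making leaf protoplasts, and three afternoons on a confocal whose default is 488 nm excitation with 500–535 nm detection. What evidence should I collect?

I'll be seeking a label against material with optical properties of its own, and anything sharing its wavelengths gets counted. Spore mutants nearly lacking dipicolinic acid can look normal that way, because something unidentified absorbs the same ultraviolet light. My equivalent is chloroplast autofluorescence, which could hand me an envelope protein that isn't there.

That glow can form a green ring, however red chlorophyll's peak is, so I must identify the emitter. I'll start with GFP-free cells at matching settings. Next I'll compare rim lifetimes with clear GFP, about 2–3 ns, and with chloroplast interiors, or else unmix their spectra. Until the ring tests as GFP, I'll record it as possible autofluorescence.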